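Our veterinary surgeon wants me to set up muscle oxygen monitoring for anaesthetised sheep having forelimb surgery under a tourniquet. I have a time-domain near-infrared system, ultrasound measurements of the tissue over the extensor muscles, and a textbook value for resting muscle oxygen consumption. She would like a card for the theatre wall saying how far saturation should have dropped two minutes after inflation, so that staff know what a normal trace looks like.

I could convert oxygen consumption into a saturation slope, but that would not reliably predict this display. A bulk optical fit mixes muscle with less active skin and fat, and the algorithm matters too. Continuous-wave values are no safer. On resting human forearm, time-domain readings can fall about 4 points per minute, less than half the rate on some clinical continuous-wave monitors, despite the potential for deeper sensing.

That would mean only about 8 points in two minutes. Even that figure has limited support, and sheep need their own reference, so it stays off the card.

I will record pilot traces with our device, fixing the muscle and probe spacing and noting fat thickness. After confirming absent distal flow by Doppler, I will fit the first minute of each trace. The expected reading is baseline minus twice that per-minute rate, which I will check against the actual two-minute values.

The card will give our own range and name the instrument. It will also say that a slow fall alone does not show tourniquet failure.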